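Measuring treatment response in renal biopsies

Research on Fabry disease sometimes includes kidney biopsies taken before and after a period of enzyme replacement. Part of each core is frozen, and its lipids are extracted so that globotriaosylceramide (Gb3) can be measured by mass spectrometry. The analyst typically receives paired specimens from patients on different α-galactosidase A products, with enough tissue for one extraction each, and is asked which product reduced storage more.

Sort the Gb3 species by whether they carry zero, one or two extra ceramide hydroxyls before adding anything together. In the kidneys of Fabry mice, only the first class falls appreciably under enzyme treatment. The other two remain in the total and shrink the apparent gap between products. This pattern rests on limited work in male mice and must be verified in human tissue.

Build the acquisition to cover every class across acyl chains of roughly C16 to C26, unsaturated forms included. Successive hydroxyls add 15.9949 Da. Take care with sodium adducts, because a potassium adduct mimics an added hydroxyl to within 0.021 Da. Establish the species list from pooled pretreatment and post-treatment extracts, then calculate class sums for each biopsy relative to internal standard and protein.

Next, express each class as a percentage of the patient's pretreatment value. Regroup by chain length and unsaturation to see whether hydroxylation best explains any persistence. If it does, compare products on the geometric mean fold change in non-hydroxylated Gb3, giving their ratio and its confidence interval. Always present the hydroxylated classes and the total too, as unresponsive lipid is still stored lipid.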